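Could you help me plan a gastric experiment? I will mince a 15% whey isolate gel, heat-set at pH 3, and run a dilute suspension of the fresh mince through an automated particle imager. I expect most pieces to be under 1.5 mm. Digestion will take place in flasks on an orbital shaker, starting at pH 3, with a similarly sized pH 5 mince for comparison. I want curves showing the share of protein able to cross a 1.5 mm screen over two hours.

Build the curves from sieved digests, and treat the imager's output as a prediction to test. In tumbled digests, your acidic gel leaves about a fifth of its nitrogen on that mesh from 30 to 90 minutes, although pictures of diluted mince make it look mostly fine enough. A pH 5 mince of similar mean size passes completely. Fragments sticking together could explain this, as could a few slowly eroding large pieces. Your shaker may give a different amount of retention, so it needs its own check.

1. Record the passage predicted by the imager for each gel.
2. Measure nitrogen in the fresh minces, and weigh the portion going into each flask.
3. Prepare duplicate flasks for each time, plus blanks containing only enzyme and fluids. Include 30, 60 and 90 minutes as well as 120, when the tumbled gels no longer differ.
4. Pour each digest onto the screen and rinse with the same small amount of water.
5. Weigh the whole filtrate, then weigh aliquots for nitrogen analysis promptly. Evaporation slightly inflates the answer.
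6. Calculate percentage passage as 100 × (total filtrate nitrogen − blank nitrogen) ÷ nitrogen in the mince added.
7. Compare measurement and prediction at every time.

If passage falls short, first try photographing undisturbed digesta in its own fluid, counting each clump as one object. This has not been shown to predict better, so test it against the screen too.

Record the mixing and pH course carefully. With a reciprocating probe and gradual acidification towards pH 2, nearly all of the acidic gel passes by 30 minutes, though that does not make such a method more like a stomach.

Use the imager alone only for conditions and times where it matches the screen. Everywhere else, publish the sieve values with your shaking and pH conditions.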